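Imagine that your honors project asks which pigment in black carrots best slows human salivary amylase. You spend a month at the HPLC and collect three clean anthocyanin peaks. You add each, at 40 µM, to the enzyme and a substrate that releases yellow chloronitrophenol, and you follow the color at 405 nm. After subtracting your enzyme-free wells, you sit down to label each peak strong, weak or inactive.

Before writing "inactive," measure heat. Black carrot pigments, even clean peaks, can exaggerate apparent product formation enough to cancel real inhibition, and your blanks won't fix that. Laboratories don't all agree, so test yours.

In a calorimeter at 37 °C, inject amylase once, to 5 nM, into 1 mM substrate, with and without 100 µM pigment. Let the reaction finish. Divide baseline-corrected power by total heat and multiply by starting substrate concentration, and you have the rate. Now repeat at 40 µM. If only the calorimeter sees inhibition there, use its ranking.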